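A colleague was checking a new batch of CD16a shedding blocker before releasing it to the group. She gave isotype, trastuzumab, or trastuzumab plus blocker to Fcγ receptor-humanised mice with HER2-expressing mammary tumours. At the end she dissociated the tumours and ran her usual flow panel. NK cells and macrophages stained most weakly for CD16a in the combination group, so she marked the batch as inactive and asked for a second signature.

I would not sign yet. Tumour NK cells and macrophages can lose CD16a under a working blocker, probably because synthesis and internalisation also set surface levels there. Judge the batch on blood NK cells, calculating 100 × CD16a⁺ NK cells / all NK cells per mouse. First confirm that trastuzumab alone lowers this value relative to isotype, then test whether the blocker prevents that loss. The pattern rests on limited cetuximab evidence and may not transfer. If trastuzumab causes no loss, check that the batch preserves surface CD16a and reduces soluble CD16a on PMA-stimulated NK cells.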